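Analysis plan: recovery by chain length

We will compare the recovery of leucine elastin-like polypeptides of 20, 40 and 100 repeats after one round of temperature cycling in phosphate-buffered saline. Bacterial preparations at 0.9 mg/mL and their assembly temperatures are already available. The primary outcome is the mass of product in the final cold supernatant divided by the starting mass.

The 20-repeat chain may remain aggregated far below its assembly temperature while longer chains dissolve, so gentle cold mixing could leave recoverable product in the pellet. Our concentration exceeds the approximate 0.4 mg/mL risk threshold.

We will therefore heat only until aggregation, spin without delay and chill pellets immediately. Ice-cold resuspensions will be bath sonicated on ice for 30 minutes before cold centrifugation. Because evidence across laboratories is mixed, we will first check both fractions of a spun aliquot by gel. Insoluble product will prompt further cold buffer and sonication.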